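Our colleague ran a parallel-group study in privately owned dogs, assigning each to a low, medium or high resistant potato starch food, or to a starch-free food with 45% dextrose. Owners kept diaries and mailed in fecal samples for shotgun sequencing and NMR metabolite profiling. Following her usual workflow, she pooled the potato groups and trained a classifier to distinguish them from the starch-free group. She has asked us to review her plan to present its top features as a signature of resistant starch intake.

The classifier may be learning to recognize diarrhea. That much dextrose can loosen dogs' stools, probably osmotically, with broad changes in bacteria and a fall in fermentation acids. Sequencing and NMR would both register those changes, and cross-validation would not reveal their cause. Pooling also conceals whether potato dose matters at all.

She should begin with the diaries, comparing stool scores, appetite and weight change across the four arms, along with fecal dry matter where samples permit. This check is essential because laboratories have not all seen the same response.

She should then separate the potato groups and examine all six pairwise comparisons. If they overlap while each lies equally far from the dextrose arm, the control is suspect. Greater diversity in that arm would not establish good health.

If diarrhea is confirmed, she should report it as the likely driver and rebuild the signature from tolerated arms, using resistant starch assayed in the finished foods. Few features may survive, which would still leave open an effect at other doses.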